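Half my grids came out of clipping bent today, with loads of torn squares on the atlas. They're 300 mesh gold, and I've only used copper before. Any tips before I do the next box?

Most likely it's handling, since gold is much softer than copper and bends under force you're used to getting away with. Practice on a few spare grids at room temperature, then cold, checking them under magnification after each step to see where the damage starts.

1. The grid may be off center when you clip. If its edge rides on the lip of the ring, the C-clip buckles it. Nudge it until it lies flat in the recess, then hold the tool vertical and press just enough to release the clip.
2. Your tweezers may be creasing it. Grip only the rim with fine, undamaged, precooled tips, and lift straight out of the slot before moving sideways.
3. It may be bent before clipping. Check for grids catching on the ethane cup or storage box, and reduce the blot force if they look bowed after a trial blot.
4. The tool may be releasing unevenly, especially if copper grids suffer too. Check that the C-clip sits level at the tip, and swap to a dry tool when frost builds up.

For the next box, clip two and inspect them before continuing. If trouble persists, ask an experienced colleague to watch you, or return to copper if you don't need gold. Today's flatter grids may still have enough intact squares for collection, but don't reload any with a protruding clip, which can jam the autoloader.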